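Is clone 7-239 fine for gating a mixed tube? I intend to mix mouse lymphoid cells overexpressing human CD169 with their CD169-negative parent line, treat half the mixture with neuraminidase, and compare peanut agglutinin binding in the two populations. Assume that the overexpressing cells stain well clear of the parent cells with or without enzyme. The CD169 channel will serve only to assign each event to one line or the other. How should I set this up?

Yes, 7-239 will do this job.

Neuraminidase becomes a concern when you read 7-239 brightness as the amount of receptor. Surface sialic acids hinder this clone on such overexpressing cells, so removing them brightens the stain and can pass for upregulation. You only need to call each cell positive or negative, and your populations are well separated in both conditions. A positive cell that gets brighter is still assigned to the same line.

An ordinary gating protocol is enough:

1. Mix the lines, wash three times in PBS and divide the suspension. Carry some of each unmixed line through both treatments as gating controls.
2. Give one half 0.4 U/ml Clostridium perfringens neuraminidase for 1 hour at 37 °C, shaking at 700 rpm. Incubate the other half alongside it in PBS alone.
3. Stain a spare aliquot of each with the sialic acid-binding lectin MAL-II. A drop in binding confirms that the enzyme worked.
4. Wash the remaining cells and stain for 30 minutes at 4 °C with titrated 7-239, peanut agglutinin and a viability dye. Prepare single-colour compensation controls at least as bright as your brightest sample.
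5. Wash and acquire, choosing settings that keep the treated positive cells on scale.
6. Select live single cells. Excluding doublets matters here, since a positive cell stuck to a negative one would blend the lectin signals of the two lines.
7. Place the CD169 gate in the gap between the populations, using the unmixed controls as a guide, and record the median peanut agglutinin signal on each side.

Expect the positive peak to sit further to the right after digestion. That shift plays no part in your analysis, so keep 7-239 as your only CD169 antibody and gate as usual.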